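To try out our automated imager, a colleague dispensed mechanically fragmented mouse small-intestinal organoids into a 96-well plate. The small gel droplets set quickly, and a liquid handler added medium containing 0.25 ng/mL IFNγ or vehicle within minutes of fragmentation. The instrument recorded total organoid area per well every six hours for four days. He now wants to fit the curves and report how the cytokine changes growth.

Total area will mix growth with early fragment loss. IFNγ at this dose reduces establishment of newly injured fragments, yet spares those rested for 90 minutes. Normalizing to vehicle leaves that interaction in the curves, so a tolerated dose could appear inhibitory.

He should rerun with two dispensing steps: plain medium first, then treatment after a uniform pause of at least 90 minutes. Overnight is fine. He should take baseline images before dosing, track number and individual area separately, and keep his four-day exposure, because five days can reduce stem cells.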